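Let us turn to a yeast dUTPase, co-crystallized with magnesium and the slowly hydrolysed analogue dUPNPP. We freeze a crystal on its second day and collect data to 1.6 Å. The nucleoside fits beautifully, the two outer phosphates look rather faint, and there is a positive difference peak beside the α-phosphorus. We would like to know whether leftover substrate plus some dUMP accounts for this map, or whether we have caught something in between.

Get your dUMP model from sister co-crystals, aged without fresh analogue until omit maps show a clear monophosphate and no outer phosphates. Why wait? Attack inverts the phosphorus, and product born in the site can keep that pose even without ordered magnesium or leaving group. Soaked-in dUMP may relax, leaving your peak empty and tempting you toward a pentacovalent intermediate. So build the aged product from its own density, then refine it at occupancy 1 − q alongside substrate at q, both tetrahedral. The evidence comes from one enzyme, so compare a soak yourselves.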